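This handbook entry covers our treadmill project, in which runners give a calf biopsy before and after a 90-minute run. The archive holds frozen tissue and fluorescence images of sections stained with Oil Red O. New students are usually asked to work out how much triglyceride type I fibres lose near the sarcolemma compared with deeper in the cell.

1. Cut fresh sections for BODIPY 493/503 before interpreting location. The archived stain weights the signal towards the sarcolemma and can conceal deep losses, however crisp the images look.
2. Keep each runner's pair on one slide so that conditions match. After fixation and labelling for laminin and fibre type, give the dye 20 minutes in darkness.
3. Image within roughly a day, because droplet counts can fall afterwards. Excite at 488 nm and log the emission window.
4. Outline at least 13 type I fibres per biopsy to steady the mean. Try both 2 µm and 5 µm bands, since the wider one takes in deeper lipid.
5. Apply one threshold and express content as 100 × stained area / region area. Test region by time, because significance in just one region does not establish a difference.
6. Seek electron microscopy for decisive claims, as BODIPY's advantage rests on little evidence. If only archived images are available, state that deep depletion cannot be excluded.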